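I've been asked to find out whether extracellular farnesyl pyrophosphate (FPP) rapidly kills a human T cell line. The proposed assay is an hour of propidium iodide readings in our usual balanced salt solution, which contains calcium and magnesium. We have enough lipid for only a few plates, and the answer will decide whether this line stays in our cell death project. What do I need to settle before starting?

My main worry is a misleading negative. In a mouse mast cell line, FPP needs calcium to kill, but the dose can be several times higher in physiological buffer than in plain saline with calcium added afterwards. Whether order or buffer composition explains that is unsettled. For T cells it is only a risk, so I'll check it and won't borrow the mast cell threshold.

My first plate will carry three titrations from 0 to 60 µg/mL, using cells washed twice in calcium-free PBS. One gets FPP in calcium-free saline for ten minutes, followed by CaCl₂ to 2 mM. Another gets saline with calcium already present, and the third gets our usual solution. I'll match final calcium, keep the saline's KCl at 5 mM or less, and start each clock once FPP and calcium are together. Wells lacking one reagent or the other will show background death and calcium dependence. I'll also look for precipitate.

If late calcium works best, I'll keep it. If both salines are equally better, I'll put calcium in first. Otherwise, I'll use our usual solution.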